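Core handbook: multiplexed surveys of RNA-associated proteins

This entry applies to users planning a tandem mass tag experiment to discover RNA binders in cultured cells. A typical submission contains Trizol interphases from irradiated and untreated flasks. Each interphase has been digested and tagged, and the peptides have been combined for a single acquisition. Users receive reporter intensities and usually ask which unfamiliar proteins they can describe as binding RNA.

1. Combine the cells before extraction. Grow new SILAC-labeled populations, irradiate one, and mix equal amounts. Crosslinked complexes increase the interphase recovery of free protein, so a control extracted alone gives too low a background. Combining tagged peptides comes too late to correct that.

2. List existing reporter-ion hits as UV-enriched candidates. Additional channels merely replicate the bias, and repeated extraction does not eliminate it.

3. For the pooled cells, compute each protein's bound-to-free ratio as (CL − nCL)/(2 × nCL), where CL is the irradiated intensity and nCL is the control intensity. This keeps enrichment in proportion, since threefold means only half the recovered protein is bound.

4. Prioritize abundant proteins with ratios of at least 1, because trace hits may reflect rare nonspecific crosslinks.

5. Reserve material before proteolysis and immunoblot equal portions with and without RNase, including positive and negative control proteins. Report binding only when RNase intensifies the normal-mass band, which shows that RNA had retarded the protein. Without that change, binding remains unresolved and needs an independent in-cell assay.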